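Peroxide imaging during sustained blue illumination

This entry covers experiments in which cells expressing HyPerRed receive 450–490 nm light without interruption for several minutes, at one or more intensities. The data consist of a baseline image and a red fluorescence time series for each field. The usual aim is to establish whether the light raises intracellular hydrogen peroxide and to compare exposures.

Always divide the sensor response by that of peroxide-insensitive C199S under matching light, because bleaching can outweigh brightening while peroxide rises.

1. Image C199S cells at every intensity with the sensor's settings and schedule, since stronger light bleaches faster.
2. Divide each cell's median fluorescence by its baseline to remove differences in starting brightness.
3. Inspect the traces. Near sunlight intensity, expect roughly two flat minutes and then a fall, steeper with more light. Confirm this locally, since the supporting evidence is sparse and comes from yeast.
4. Compute R = normalized sensor value/mean normalized C199S value at each time and intensity. Peroxide only makes the sensor fade less, and division reveals that gap as R above 1. Never substitute a decay fitted to the sensor, which would remove signal.
5. Compare the probes statistically using per-cell values from step 2. Choose a Mann–Whitney test if bright cells skew them.
6. Add peroxide under minimal light to verify that only the active sensor responds.
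7. Report R and its uncertainty as a relative change, noting that it assumes equal bleaching.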